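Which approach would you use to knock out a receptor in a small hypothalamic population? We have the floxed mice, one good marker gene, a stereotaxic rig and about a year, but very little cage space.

I would inject AAV-Cre directly into adult homozygous floxed mice. It needs no new crosses, avoids developmental compensation and leaves time for two cohorts. Specificity comes from the injection, so first run RNAscope for the receptor and your marker. If most receptor-positive cells in that area carry the marker, this simple approach is enough.

Start with AAV-hSyn-Cre-GFP in serotype 5 or 8, or serotype 2 for tighter spread, at roughly 1 to 3 × 10^12 genomes per ml. Deliver 30 to 75 nl per side through a glass pipette over five minutes, and wait ten minutes before withdrawing. Use four to six mice to settle coordinates and dose, checking that the marker cells survive, since excess Cre is toxic and a lesion can mimic a knockout.

For the experiment, allow about 12 to 15 mice per group to cover misses, and give control littermates a matched GFP virus. Add a few Cre-injected wild types to control for toxicity. Take baseline measurements, wait three to four weeks after surgery, and house treatments together if your readout allows. Afterward, score targeting blind to phenotype and confirm deletion with a probe against the floxed exon, using BaseScope if it is short, because the remaining transcript may persist.

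If neighboring cells also express the receptor, you will need the marker. A validated short promoter driving Cre in the AAV would avoid breeding, but few stay specific. Otherwise, import a marker-Cre line if one exists and inject a Cre-dependent SaCas9 virus carrying a guide against the receptor. That works in heterozygotes and takes few cages, although editing is incomplete and needs validating.

Crossing marker-Cre to your floxed mice is better when the cells are too scattered to inject. However, it takes two generations and roughly seven to nine months to reach adult cohorts, and it deletes wherever the marker has ever been expressed.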